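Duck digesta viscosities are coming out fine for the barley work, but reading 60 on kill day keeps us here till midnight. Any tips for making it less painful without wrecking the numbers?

I'd keep reading them fresh and turn the day into a production line. Have one person collecting, one spinning and one reading from the first birds onwards, with tubes labelled beforehand. Spin in batches, typically 5 to 10 minutes at about 10,000 to 12,000 g, though keep your current settings mid-study. Hold supernatants on ice and put the next few in a block at measuring temperature just before they're needed.

Use one speed and a fixed reading time, say 30 seconds, and duplicate only every tenth sample plus any odd ones. A second cup lets someone wash while you read. At three minutes each, 60 samples take three hours.

If pen is your experimental unit, pooling equal amounts from birds within a pen cuts the work most, at the cost of individual values. Otherwise, split the kill over two days with treatments balanced across both, or borrow a second viscometer and cross-check it.

Don't switch to freezing or overnight refrigeration untested, because enzymes keep cutting beta-glucan and freezing can hide nearly all its viscosity, probably through aggregation. To try it, split about a dozen supernatants spanning your range and compare fresh with snap-frozen, rapidly thawed portions. Read the thawed ones, controls included, before and after heating capped at 80°C for 10 minutes and cooling. Heat can bring viscosity back, but it raises controls too and may not reproduce fresh values. Watch the thickest ones especially, as losses there would shrink your treatment effect.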